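Can a count be repeatable and still be wrong? Software that scores stained pollen can mistake small blobs, probably expelled cytoplasm, for viable grains. Varieties rich in blobs score too high on slide after slide. Replication cannot expose an impostor that meets the counting rule.

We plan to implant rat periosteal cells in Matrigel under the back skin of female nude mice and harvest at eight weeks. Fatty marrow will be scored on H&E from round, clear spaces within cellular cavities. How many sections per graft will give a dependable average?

Here too, appearance alone admits an object to the count.

| Pollen | Graft |
|---|---|
| Viable grain | Adipocyte |
| Stained blob | Vacuole, probably leftover gel |
| Inflated viability | Inflated fat content |

Extra sections could give a precise average for fat that isn't there. Pollen blobs can be excluded by size, but no such cutoff is established for vacuoles, so identify them before choosing a number.

Freeze part of each graft for Oil Red O and stain for perilipin, with known fat as a control. Count only perilipin-rimmed spaces supported by lipid staining. Before calling cavities marrow, distinguish them from inflammation by finding blood precursors, megakaryocytes and sinusoids. Then set the section number from the variation in confirmed counts.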